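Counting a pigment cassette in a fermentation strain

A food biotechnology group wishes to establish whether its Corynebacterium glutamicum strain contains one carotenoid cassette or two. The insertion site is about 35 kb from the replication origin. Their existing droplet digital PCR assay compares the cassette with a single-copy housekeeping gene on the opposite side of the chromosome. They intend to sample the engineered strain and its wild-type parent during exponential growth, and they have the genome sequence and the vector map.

The housekeeping reference needs a check before it can settle this question. In Treponema pallidum SS14, a single-copy locus near the origin reads about one-third to two-thirds too high against the distant gene tp0574, a result tentatively attributed to unfinished chromosome replication. That figure cannot be assumed for Corynebacterium. If a similar excess occurs there, however, one cassette could be mistaken for a duplication or a retained plasmid.

1. Select a single-copy gene beside the insertion site that appears nowhere in the vector, including the homology arms. A distance within about 10 kb is a guide and not a proven boundary.
2. Harvest engineered cells and replicate wild-type cultures under matching conditions. Digest their DNA with an enzyme that separates tandem cassettes without cutting any amplified target.
3. Convert each droplet count using λ = −ln(negative droplets/total droplets), and form ratios at equal DNA input.
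4. Calculate λ_neighbor/λ_housekeeping in both strains. If the ratios are near 1, keep the housekeeping reference for these conditions. Otherwise, the first thing to try is the neighbor, with copy number given by λ_cassette/λ_neighbor.
5. Measure the native insertion site against the neighbor in the wild-type replicates to establish the range that one copy produces.
6. If that wild-type ratio is clearly different from 1, run both assays on a template carrying their targets in equal numbers. A ratio that remains off indicates an assay problem, whereas a ratio of 1 directs attention to the sample.
7. Look for extra cassettes if the engineered strain reproducibly exceeds the single-copy range. At any ratio, test for vector backbone and confirm the structure by whole-locus PCR or sequencing.

Do not apply a correction factor taken from Treponema. Run the comparison in step 4 on the group's own cultures, and let it decide which reference goes into the protocol.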